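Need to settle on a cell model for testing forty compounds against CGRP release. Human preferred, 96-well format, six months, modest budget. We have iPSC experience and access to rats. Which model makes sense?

I'd screen in primary rat trigeminal cultures and confirm the best hits in human cells. Rat neurons release CGRP reliably, whereas iPSC neurons often make too little, and optimizing them could consume your six months.

1. Spend two months establishing the assay, using neonatal neurons at roughly 10,000 per well with 50 ng/mL NGF for five to seven days. Aim for threefold release over baseline with 40 mM KCl or 300 nM capsaicin.
2. Screen one concentration in triplicate across three preparations, with viability checks, then run dose responses. ELISA kits will be your main cost.
3. Meanwhile, pilot iPSC trigeminal placode neurons for confirmation, allowing at least 55 days. Replate the whole culture around day 15 without picking placodes, since the surrounding flat cells seem to maintain CGRP expression. Try densities around 64,000 cells per well on Matrigel, committing only if they show calcium-dependent release.

Go directly to human cells if your compounds are human-selective, ideally buying neurons with demonstrated CGRP release.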